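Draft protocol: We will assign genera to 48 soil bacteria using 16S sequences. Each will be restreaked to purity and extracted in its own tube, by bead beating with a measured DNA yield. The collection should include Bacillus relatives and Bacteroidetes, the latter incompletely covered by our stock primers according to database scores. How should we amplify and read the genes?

Comments: Tough cell walls might seem the obstacle, but bead beating and a yield measurement deal with them. Applying one primer pair to diverse organisms does suggest another problem, in which templates sharing a reaction are copied unequally and the winners crowd out the rest. In reptile blood, one parasite's PCR product can hide a second parasite behind a clean sequence trace. In whole-soil DNA, a phylum can even gain read share despite poor predicted coverage, possibly because its neighbours amplify worse.

That distortion requires different taxa in one tube, and each of yours holds a single strain. No competitor can raise or lower its share, so taxon-specific qPCR and a comparison of primer scoring methods would add nothing. Use the ordinary procedure:

1. Amplify each extract separately with the stock primers, including a no-template control.
2. Confirm a band of the expected size, and troubleshoot any blank lanes as usual.
3. Purify the products and Sanger sequence both strands.
4. Assign genera against a curated database.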